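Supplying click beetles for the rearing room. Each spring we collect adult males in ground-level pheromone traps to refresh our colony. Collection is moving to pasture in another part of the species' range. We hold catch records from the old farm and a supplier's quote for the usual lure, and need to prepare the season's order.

1. Find out what females at the new pasture emit, from existing profiles or volatile collections. Even an established lure can miss a population's signal.
2. Formulate a matching blend, letting local production decide the ingredients, because tradition may preserve an unsuitable one.
3. Prepare versions with and without the classic attractant, since only that comparison shows whether it helps here.
4. Test both against the usual lure in randomized blocks, and order the best performer. Gains vary, so the old farm's records cannot make this choice.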